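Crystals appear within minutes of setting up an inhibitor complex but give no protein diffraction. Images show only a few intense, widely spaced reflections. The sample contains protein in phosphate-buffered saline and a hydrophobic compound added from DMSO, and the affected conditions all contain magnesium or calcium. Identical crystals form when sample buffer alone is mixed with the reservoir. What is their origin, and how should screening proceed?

These are salt crystals, almost certainly magnesium or calcium phosphates formed when the PBS meets the reservoir. The sparse, intense reflections indicate a small unit cell, and the buffer control shows that neither protein nor inhibitor is required.

Exchange the protein into 10 to 20 mM HEPES or Tris, pH 7.5, with 100 to 150 mM NaCl, by gel filtration or thorough dialysis, since even residual phosphate can crystallize. Add the inhibitor afterwards, at about 2% DMSO or less, spin, and rescreen, including the affected conditions. If the protein needs phosphate, minimize it and omit conditions containing divalent metals.

Check new hits against protein-free drops containing inhibitor and DMSO, because the compound can also crystallize and may fluoresce under UV. Confirm by diffraction before optimizing.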